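# Allow for MgATP inhibition when recording native TRPM6/TRPM7 currents

When you choose a pipette solution for whole-cell recording of endogenous TRPM6/TRPM7 current, allow for inhibition by MgATP. In mouse trophoblast stem cells, MgATP inhibits this current with an IC50 near 3.2 mM, compared with 1.5 mM without TRPM6. Heteromers overexpressed in HEK 293 cells are insensitive to MgATP, but assuming the same of native channels can overestimate your current about threefold at 5 mM.

The native IC50 shifts because TRPM6 partly protects the current. Overexpression is a possible reason for the complete protection in HEK 293 cells, but not an established one, as cell type and species also differ, and solutions may too. One possible explanation for the weaker native protection is a mixture of heteromers and TRPM7 homomers. Another is that free Mg2+, itself an inhibitor, rises with added MgATP and adds to the native inhibition. Recording native and overexpressed channels side by side in identical solutions would settle whether the channels really behave differently.

For a starting estimate, calculate the fraction of nucleotide-free current remaining as 1 / (1 + ([MgATP]/3.2)^1.8), with MgATP in mM. Assuming complete block at saturation, this predicts about 70% at 2 mM and 30% at 5 mM. The curve applies to a pipette solution containing 120 mM Cs-glutamate, 8 mM NaCl, 10 mM HEPES and 2.7 mM EDTA at pH 7.2, with MgATP concentrations calculated in WebMaxC.

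Check the estimate by interleaving a few cells at 0 and 5 mM calculated MgATP in that solution. Read outward current at +80 mV after 400 seconds. If about 30% remains, the estimate suits your conditions. About 10% resembles cells lacking TRPM6, but does not prove that it is absent. If your result is far from 30% in either direction, titrate MgATP and fit your own curve. To see how much inhibition free Mg2+ alone causes, add a nucleotide-free control with free Mg2+ matched to the 5 mM solution.

Don't assume that these numbers carry over to colon, kidney or human cells, to cells with little TRPM6, or to inward Mg2+ flux at physiological voltages. Recheck them if you change the chelator or hold free Mg2+ constant.

Standard recordings with a Mg2+-free, nucleotide-free pipette solution need no allowance for MgATP once the cell is dialysed. In cells lacking TRPM6, the usual expectation that millimolar MgATP inhibits TRPM7 still holds.

If your experiment needs millimolar MgATP, plan for a smaller native current, run the pilot, and base cell numbers on recordings in your final solution.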